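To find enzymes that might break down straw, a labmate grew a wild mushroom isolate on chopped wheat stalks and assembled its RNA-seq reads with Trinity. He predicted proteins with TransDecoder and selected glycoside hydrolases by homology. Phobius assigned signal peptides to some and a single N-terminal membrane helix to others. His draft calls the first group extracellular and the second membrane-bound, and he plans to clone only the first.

The membrane-bound group may contain secreted enzymes. TransDecoder sometimes extends a protein upstream of its real start, even in an ORF labeled complete. With that false leader attached, a signal peptide can look like a membrane helix to Phobius.

Before choosing clones, he should revisit every candidate, including 5′-partial ones, that lacks a signal peptide and has a helix starting within about 70 residues. He should cut away everything before the nearest methionine upstream of the helix, record the edit, and submit the sequence to Phobius again. If there is no such methionine, the case stays unresolved. Only edits that yield a signal peptide should stand. He can then add these flagged enzymes to the extracellular group and exclude any with remaining helices.

This practice rests on limited experience, and the window is a guess that he should widen if rescues are common near its limit. True anchors can also pass after cutting, so he should confirm that related hydrolases begin near the new start, that the lost segment is unconserved, and that a second predictor agrees on cleavage.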